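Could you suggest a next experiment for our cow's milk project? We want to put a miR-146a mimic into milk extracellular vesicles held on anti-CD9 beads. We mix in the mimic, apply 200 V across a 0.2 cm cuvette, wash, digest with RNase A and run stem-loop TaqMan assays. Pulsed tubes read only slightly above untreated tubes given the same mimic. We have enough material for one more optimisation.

Spend it on pre-blocking the beads. They retain mimic even through digestion, which can swamp the contribution from inside your vesicles.

Suspend the captured vesicles in electroporation buffer containing poly(A) RNA at 25 µg/mL. Wait five minutes at room temperature, and only then introduce miR-146a. Run aliquots at 0, 200 and 600 V. The last gives 3 kV/cm, which may outperform your current field.

Transfer of this recipe to milk vesicles is uncertain, so reserve an unblocked, unpulsed aliquot. It should contain more mimic than its blocked counterpart.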